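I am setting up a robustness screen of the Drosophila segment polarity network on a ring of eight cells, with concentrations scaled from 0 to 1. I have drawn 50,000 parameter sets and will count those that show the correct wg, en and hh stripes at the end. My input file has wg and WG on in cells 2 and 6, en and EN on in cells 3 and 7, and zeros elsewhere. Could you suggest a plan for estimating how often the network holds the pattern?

Replace the fixed input file with a starting state computed for each parameter set. Embryos express ci and ptc before en, whereas your cells begin without the repressor CN. WG can therefore activate en in the wrong place, and feedback makes the error permanent. Your estimate could be low by a factor of roughly six.

1. Confirm from expression data what is present at your starting stage. This should include ci, CI, CN, ptc and PTC.

2. For every set, isolate those five equations in one cell with EN = HH = 0, and solve for all five derivatives being zero. This is the essential step. Use a root finder, because the subnetwork can oscillate, and try several guesses to check uniqueness.

3. Put the solution in cells 1, 2, 4, 5, 6 and 8. Keep the five species at zero in cells 3 and 7, where EN represses ci.

4. Set wg = WG = 1 in cells 2 and 6, and en = EN = 1 in cells 3 and 7. Leave everything else, including hh, at zero.

5. If you like, replace the WG pools with the steady state of their linear transport and decay equations, with wg held at 1 in its stripes. Expect little extra benefit.

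6. Test whether each set could hold the pattern by comparing steady-state levels with the half-maximal constants K. Intracellular WG must exceed K for wg autoactivation in the wg cell, but stay below it in the neighbor, counting imported WG. Extracellular WG reaching the en cell must exceed K for en activation. CN in cells without EN must exceed K for en repression. If many sets qualify but fail in simulation, suspect the start.

7. Simulate the same sets from both starts and report both fractions.

That comparison matters because the size of the gain rests on one model and depends on equations and sampling ranges. State also that steady state approximates early expression and that starting closer makes success easier.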